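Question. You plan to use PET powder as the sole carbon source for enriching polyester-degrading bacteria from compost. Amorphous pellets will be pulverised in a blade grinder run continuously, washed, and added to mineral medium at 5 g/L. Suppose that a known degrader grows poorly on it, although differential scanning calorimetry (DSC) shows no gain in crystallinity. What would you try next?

Model answer. Before changing the organisms or medium, examine the substrate, which has been through severe mechanical treatment and has been cleared on a single criterion. Absence of crystals says little about how freely the remaining chains can move. If processing constrains them, a material can become harder to digest while still qualifying as amorphous.

The bacteria depend on their enzymes to release carbon from the powder. Continuous grinding may have slowed that supply, probably through frictional heat, and an enrichment could then miss real degraders. Poor growth has other causes, so this needs testing.

The specific possibility is that mobile amorphous PET has become the more resistant rigid amorphous form, which crystallinity does not reveal. Compare first-heating DSC scans of powder and unground pellets in triplicate, measuring the height of the heat-capacity step at the glass transition. That height divided by 0.405 J/(g·K) is the mobile fraction. Subtract it and the crystalline fraction from one to find the rigid fraction. A fall in the first with a rise in the last would implicate the grinder. Then prepare powder from pellets frozen in liquid nitrogen and kept cold, verify that its fractions match the pellets, and retest the known degrader on both powders at the same sieve size.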